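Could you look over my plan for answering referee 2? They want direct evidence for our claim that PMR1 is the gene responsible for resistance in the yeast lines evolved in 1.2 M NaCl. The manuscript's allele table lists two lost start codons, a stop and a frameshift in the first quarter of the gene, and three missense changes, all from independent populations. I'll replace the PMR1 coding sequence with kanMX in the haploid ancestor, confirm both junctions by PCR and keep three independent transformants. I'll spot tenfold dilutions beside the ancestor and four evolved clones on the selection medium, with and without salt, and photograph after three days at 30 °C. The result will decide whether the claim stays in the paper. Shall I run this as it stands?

Seven independent hits make PMR1 a convincing target of selection, and the stop and frameshift suggest loss of function, so a deletion seems the natural test. Junction PCR and three transformants cover mistargeting and stray mutations. The haploid ancestor is the right background, and plates without salt will expose general growth defects. I see little wrong with the mechanics.

But is a deletion equivalent to what evolved? If any null would do, I'd expect mostly stops and frameshifts scattered along this long gene. Only nine substitutions can destroy a start codon, against typically hundreds that create a stop, yet start losses make up two of seven alleles. Both other disruptive changes are early, and the rest are missense. Start losses can permit initiation downstream, early stops and frameshifts sometimes can too, and missense proteins often retain activity. A restart far into the gene would probably not yield a working pump, and seven alleles is a small sample, but the pattern fits reduced function as well as complete loss, or better.

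Would that difference matter? Pmr1 supplies calcium and manganese to the Golgi, and losing it entirely compromises glycosylation and growth. There is thus a real risk that partial loss helps in salt while deletion costs more than it gains. A resistant deletion would support the claim, but a sensitive one wouldn't refute it, and this plan could then remove a correct conclusion.

I wouldn't run it as the deciding test as it stands. I'd recreate one evolved start codon allele at the native locus in the ancestor, spot sequence-verified isolates beside the deletion and the matching evolved clone, and let that reconstruction decide. I'm unsure how the deletion will grow, but confident that the actual allele answers the referee more directly.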